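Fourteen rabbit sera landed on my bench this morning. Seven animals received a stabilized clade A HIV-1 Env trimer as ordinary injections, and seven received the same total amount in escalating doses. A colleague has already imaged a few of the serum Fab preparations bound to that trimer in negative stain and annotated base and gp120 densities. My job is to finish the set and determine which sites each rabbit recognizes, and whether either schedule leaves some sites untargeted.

The word "untargeted" decides the design. If I finish the set on the immunogen alone, I can miss antibodies that are present, especially at conserved gp41 sites, even if all fourteen maps agree. I need every rabbit mapped on a related trimer too. It may reveal minor responses by losing strain-specific binders or by falling apart less readily, although neither explanation is established.

First, I'll choose a stable, native-like trimer that these rabbits never received. Roughly 85% amino acid similarity is a reasonable starting point, with no known optimum. It should conserve the fusion peptide and gp41 glycan sites and bind our sera in ELISA. Without cross-reactivity it would add little.

Next, I'll divide each rabbit's Fabs between two tubes, one per trimer. Each gets 15 µg of trimer and 0.5–1 mg of Fab overnight, followed by size exclusion and staining. Both schedules get the same probes and conditions and similar particle counts.

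Then I'll score epitopes and disassembly by rabbit and probe. Everything seen on either probe makes up that rabbit's minimum repertoire. The immunogen stays in because the second trimer may miss apex and other gp120 responses.

I'll compare schedules on each probe and on the combined lists. A difference that vanishes may reflect dominance or detectability rather than a failure to elicit antibodies. If existing neutralization data show activity against another strain, I'll map that serum on that strain's trimer too and have the assignment checked in the mutant pseudovirus assay.

The evidence for this approach is thin, so I can't predict how much it will add. Repeating the matched complexes will help separate a probe effect from sampling variation, and new epitopes would justify considering a third probe. I'll check important negatives by competition or epitope-mutant binding and report them as "not detected with these probes."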